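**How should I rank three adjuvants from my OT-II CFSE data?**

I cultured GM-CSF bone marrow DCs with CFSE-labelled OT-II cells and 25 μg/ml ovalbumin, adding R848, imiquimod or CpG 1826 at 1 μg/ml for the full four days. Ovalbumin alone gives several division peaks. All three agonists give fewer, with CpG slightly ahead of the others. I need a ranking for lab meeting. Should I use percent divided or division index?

**Best answer**

Repeat every condition in four arms from setup: solvent, 40 μM L-NMMA, 10 μM indomethacin, and both drugs. TLR7 and TLR9 agonists make these DCs release nitric oxide and prostaglandin E2 (PGE2), which arrest and can kill T cells, so either metric currently mixes stimulation with suppression. Blocking NO synthase alone barely helps, and blocking cyclooxygenase helps modestly. Substantial rescue takes both.

Include antigen-free wells to detect killing. On day four, record CFSE dilution, live counts and CD4 death, and assay supernatants for nitrite (Griess) and PGE2 (ELISA). Divide each agonist's response by that of ovalbumin alone in the same arm, because the drugs lift that baseline too.

Present two results. The double-inhibitor arm estimates stimulation, while the solvent arm, mediators and death describe suppression. The best rescued response need not belong to the best adjuvant. An agonist that induces less NO and PGE2 and suppresses less without drugs may expand T cells better in animals. Evidence for that link is thin, so check your order in immunised mice around day eleven.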